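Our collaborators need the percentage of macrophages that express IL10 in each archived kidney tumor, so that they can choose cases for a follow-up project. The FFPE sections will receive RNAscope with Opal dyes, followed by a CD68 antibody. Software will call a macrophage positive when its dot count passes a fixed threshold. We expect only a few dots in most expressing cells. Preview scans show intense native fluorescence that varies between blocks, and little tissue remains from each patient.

The percentages depend on preserving sparse dots while lowering background. Losing even one or two dots can turn a positive macrophage negative and change which cases are selected.

1. Plan an alkaline peroxide photobleach between AMP3 and the first HRP reagent. Putting it in pretreatment seems safer, but impairs staining, presumably by degrading RNA before the probes bind. Software cannot recover those missing dots. Putting it after detection risks the fluorophores.
2. Validate on spare tissue, because the evidence is sparse and qualitative, and some loss remains possible. Run POLR2A and dapB on neighboring sections with and without bleach, using the same imaging settings. Look for reduced background, unchanged POLR2A dots per cell and virtually no dapB signal. Shorten the treatment if counts decline, and omit it if dots are already distinct without it.
3. Pretreat the patient sections normally. Retrieval and protease expose the RNA, and the kit's peroxide block is still needed in its usual place.
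4. Hybridize and apply AMP1, AMP2 and AMP3 with their washes. This builds the amplification trees, which tolerate bleaching well enough to be counted.
5. Dip in PBS, then place the slides flat in a clear dish of newly prepared 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS. Illuminate on a white lightbox for 30 minutes. No dye is yet present to fade.
6. Rinse generously with sterile deionized water followed by wash buffer to protect the incoming enzyme.
7. Develop each channel with its HRP reagent, Opal and HRP blocker. Then stain for CD68, counterstain and mount, so that every label goes on after the bleach.
8. For each tumor, divide the number of CD68-positive cells passing the IL10 threshold by all CD68-positive cells and multiply by 100. Keep imaging and thresholds constant so that cases are comparable.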